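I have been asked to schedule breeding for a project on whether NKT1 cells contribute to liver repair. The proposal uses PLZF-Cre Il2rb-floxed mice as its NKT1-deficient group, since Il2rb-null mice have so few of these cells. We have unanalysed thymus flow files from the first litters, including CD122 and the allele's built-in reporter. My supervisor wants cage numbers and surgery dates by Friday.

Before counting cages, I need to know whether this group will lack NKT1 cells. I expect it to have roughly normal numbers. PLZF-Cre excises Il2rb gradually and incompletely, and deleted cells keep some receptor while they mature. Normal liver repair could then be misread as evidence against a role for cells that were there all along.

I will open the flow files first. For stages 0 to 3, I need the deleted fraction and the CD122 remaining, calculated from intensities as (deleted − background) / (same-stage control − background). A deleted fraction that climbs with maturity would suggest that the loss is tolerated. Then I will count NKT1 cells, including in fresh liver, because thymic results cannot settle what happens there. Low Bcl-2 would not substitute for a count.

If the cells are present, we need another model. CD4-Cre acts earlier, but it needs the same validation and also affects regulatory T cells. Germline nulls develop autoimmunity, which would confound repair. On Friday I will propose holding the surgery dates until we have confirmed depletion.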